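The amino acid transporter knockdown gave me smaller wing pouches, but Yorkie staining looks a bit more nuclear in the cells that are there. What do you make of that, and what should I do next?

My best bet is that the knockdown lowers TOR activity, and the extra nuclear Yorkie isn't driving transcription. In the wing pouch, TOR inhibition can make Yorkie more nuclear and less phosphorylated while its target binding and output fall, which would fit your small pouches.

The next possibility is a measurement effect, since smaller cells have less cytoplasm and can make staining look more nuclear. The third is real Yorkie activation, as surviving cells compensate for cell death.

I'd separate these in this order:

1. Repeat the knockdown with hh-GAL4 or en-GAL4 and a fluorescent marker, so the anterior compartment is an internal control. Measure nuclear and cytoplasmic intensities in single confocal sections, blind, in about ten stage-matched discs. Include driver-only discs, and score the pouch separately, since the hinge may not respond. If the difference disappears, drop the localization result and pursue the growth defect.
2. Include fj-lacZ or a diap1 enhancer reporter as well as ex-lacZ, which alone can miss milder TOR inhibition. This is the most informative test. More nuclear Yorkie with lower reporter expression suggests inactive Yorkie, while higher expression suggests real activation. If they're flat, check that Yorkie knockdown lowers them. Confirm a decrease by RNA in situ, because low TOR also reduces translation.
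3. Stain for phospho-S6 to assess TOR and cleaved Dcp-1 for apoptosis. If targets rise near dying cells, check a JNK reporter such as TRE-RFP and see whether blocking JNK with dominant-negative Basket removes the Yorkie shift. Avoid relying on p35, since undead cells generate their own growth signals.
4. If phospho-S6 falls, coexpress Rheb or activated RagA. Restoring both size and Yorkie distribution would support a TOR mechanism, although failure is inconclusive if amino acids themselves are limiting. Use transcriptional reporters here too, since excess Rheb can lower DIAP1 protein and bantam activity without detectably inhibiting Yorkie. Balance UAS copy number so GAL4 dilution doesn't mimic rescue.

Confirm the phenotype with a second, nonoverlapping RNAi before investing heavily. If the pouches are too small or damaged to interpret, use GAL80ts and look 24 to 48 hours after induction, when you can see whether Yorkie moves before tissue is lost.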